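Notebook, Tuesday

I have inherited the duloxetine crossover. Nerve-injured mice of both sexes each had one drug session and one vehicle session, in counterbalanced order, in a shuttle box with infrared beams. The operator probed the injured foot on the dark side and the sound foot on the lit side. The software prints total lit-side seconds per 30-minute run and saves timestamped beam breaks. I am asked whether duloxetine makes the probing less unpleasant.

My first thought is a paired test on the printed totals. But making each mouse its own control only helps if it avoids the probing on vehicle. Males can learn this task while identically handled females do not, and totals could hide that, because a flat trace and a climbing trace can share an average.

So I need the timestamps. I will rebuild six five-minute bins of percent time in light and take last minus first for every run. Then I will look at vehicle sessions, one sex at a time. Do the mice favor the dark overall, do most climb, and does the mean shift's confidence interval support a rise? Since learning might carry over, I will also inspect first sessions alone.

Where the answers are yes, I can estimate the paired drug-minus-vehicle shift and its interval, checking crossings for sedation. Otherwise I will plot that sex and write "inconclusive," because merging it would dilute any real effect. I will combine the sexes only if both pass and look alike. The evidence for female failure is slim, so our own traces must decide.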